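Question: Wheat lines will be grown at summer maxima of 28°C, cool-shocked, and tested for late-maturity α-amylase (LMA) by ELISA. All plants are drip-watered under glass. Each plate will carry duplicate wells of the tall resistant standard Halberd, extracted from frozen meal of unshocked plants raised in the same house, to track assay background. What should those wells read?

Model answer: Sprouting also produces α-amylase, but drip watering under glass keeps the ears dry.

A nominally inactive reference invites doubt, because a weakened function can still yield a sizeable response. The "kinase-dead" K78I form of the enzyme LKB1 restores gene expression in cells, probably through leftover activity. Similarly, tall wheats with 7B (LMA-1) resistance can express LMA after a summer shock, inflating any cutoff drawn from them. Laboratories disagree about this, so those setting cutoffs should check locally and use lines such as Hartog and Janz, verified in each run.

That response, however, requires living grain to be chilled while it develops. This Halberd meal comes from plants that were never shocked, and sharing a plate with shocked samples cannot induce anything in it. The wells should read low, at the assay baseline, and can be used to track background exactly as planned.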